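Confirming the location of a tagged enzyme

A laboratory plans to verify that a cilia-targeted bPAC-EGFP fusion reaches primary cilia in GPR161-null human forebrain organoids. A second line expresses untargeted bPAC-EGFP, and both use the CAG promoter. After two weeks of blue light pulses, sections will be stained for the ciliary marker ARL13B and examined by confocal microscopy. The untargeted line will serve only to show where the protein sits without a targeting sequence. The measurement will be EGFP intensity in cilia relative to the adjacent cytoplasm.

A fluorescent tag reports where a protein is, so successful targeting appears as a concentration of signal in cilia beyond that seen with the untargeted protein. The cytosolic line is the appropriate reference for this comparison.

That same line causes trouble when it is used as a negative control for cell fate. In GPR161-null forebrain organoids, strongly expressed cytosolic bPAC reduces ventral progenitors under prolonged illumination, and a comparison of ventral counts against it can hide the effect of ciliary bPAC. Here, however, the line is needed only to display the distribution of untargeted protein. Nothing in the measurement requires it to remain ventral, and the ordinary imaging procedure applies.

1. Fix, section and stain both lines together, so that differences in processing do not appear as differences in localisation.
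2. Choose comparable fields along the lumens of the neuroepithelium, where progenitors extend their cilia. Select them in the ARL13B channel to avoid favouring bright EGFP.
3. Acquire confocal stacks with identical settings for both lines, keeping the signal below saturation. Check that ARL13B fluorescence does not bleed into the EGFP channel.
4. Outline cilia using ARL13B alone, and mark a nearby region of cytoplasm for each.
5. Measure mean EGFP intensity in both regions and subtract the background from each.
6. Divide the corrected ciliary intensity by the corrected cytoplasmic intensity. Average these ratios within each organoid, and use organoids as the replicates.
7. Compare the ratios between lines, and display representative images at the same contrast.

A consistently higher ratio in the targeted line shows that the targeting sequence enriches the enzyme in cilia. The laboratory should keep the cytosolic line as its imaging reference and carry out the comparison as planned.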